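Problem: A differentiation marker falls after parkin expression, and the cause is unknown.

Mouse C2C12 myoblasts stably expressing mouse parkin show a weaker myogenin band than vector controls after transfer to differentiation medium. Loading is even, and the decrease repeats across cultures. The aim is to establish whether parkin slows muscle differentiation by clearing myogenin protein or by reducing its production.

Possible causes: Parkin can promote degradation and repress transcription. Replacing its catalytic cysteine may abolish both, so recovery with such a mutant does not identify a substrate.

Action: Keep the enzyme functional and deplete it from the nucleus.

1. Make an N-terminal nuclear export signal fusion, and verify its distribution in images and cell fractions.
2. Equalize fusion and wild-type abundance, since weak expression can imitate lost function.
3. Quantify myogenin protein and transcript with vector, wild type and fusion.
4. Compute the retained protein effect as (vector − fusion)/(vector − wild type).

Interpretation: The fusion should lose any transcript repression. A retained effect close to zero then points to transcription, while one or more points to a cytoplasmic route, without excluding additional repression by wild type. Values between these are compatible with both routes or residual nuclear parkin.

Limits: This separation needs fresh validation in mouse muscle cells. Check promoter binding, a binding-site mutant reporter, physical association and protein half-life. Myogenin is largely nuclear, and degradation there would also disappear on export. The tag may affect catalysis too.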